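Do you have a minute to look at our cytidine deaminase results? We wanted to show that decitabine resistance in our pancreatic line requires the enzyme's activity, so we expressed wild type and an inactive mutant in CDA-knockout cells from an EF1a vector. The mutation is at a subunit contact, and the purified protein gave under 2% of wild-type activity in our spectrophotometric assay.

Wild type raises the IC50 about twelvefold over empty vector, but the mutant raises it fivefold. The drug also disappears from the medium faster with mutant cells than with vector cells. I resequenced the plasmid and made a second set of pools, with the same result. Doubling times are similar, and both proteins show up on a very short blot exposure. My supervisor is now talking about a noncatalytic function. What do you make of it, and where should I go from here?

I suspect residual catalysis. Faster drug loss points to deamination, and with such strong expression, even 1% activity could protect cells. An interface mutant may also assemble better in cells than in a dilute assay.

1. Measure decitabine loss and IC50 in all three lines with tetrahydrouridine, a CDA inhibitor, at around 100 micromolar. If the mutant falls to vector values, catalysis explains it.
2. Test an active-site mutant such as E67Q, confirming comparable expression and no activity in lysates.
3. Express the constructs near parental CDA levels using a weaker or inducible promoter, which should shrink protection from residual activity.

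I would pursue a noncatalytic function only if resistance survives both inhibition and active-site mutation, with drug loss matching the vector control.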